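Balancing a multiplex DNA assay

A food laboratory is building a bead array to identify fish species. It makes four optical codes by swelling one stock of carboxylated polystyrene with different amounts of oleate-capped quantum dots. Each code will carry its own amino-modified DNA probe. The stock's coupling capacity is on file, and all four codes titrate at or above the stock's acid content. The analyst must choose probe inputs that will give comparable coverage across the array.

Assigning the stock's capacity to every code would overstate the available sites and could leave coverage uneven, so that a poorly coated bead is later read as a scarce species. The dots collect at the bead surface, where they probably block carboxyls. Titration hides this, apparently because oleate adds groups that protons reach but amines cannot use. Swelling may leave only about a third of the capacity. That fraction is not established across bead types or dot doses, so every code needs its own measurement.

1. Set out replicate portions of about 5 mg of each code, the stock, and stock swollen without dots. Include no-EDC controls.
2. Activate for one hour in pH 5 MES containing excess EDC/sulfo-NHS.
3. Change to pH 8 phosphate and incubate overnight with a pyridyl disulfide amine such as N-APPA. Verify that a larger dose gives no further binding.
4. Wash thoroughly, then release 2-thiopyridone with about 4 mM TCEP for 45 minutes.
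5. Spin down the beads, rinse twice and combine the three supernatants. Measure this liquid at 343 nm, since the beads themselves would scatter and absorb light.
6. Obtain nmol/mg from 10⁶AV/(εlm), where A is absorbance minus the blank, V is volume in mL, ε is 8,000 M⁻¹cm⁻¹, l is path length in cm and m is bead mass in mg.

Electron microscopy can confirm where the dots lie. Zeta potential cannot replace the assay, because sites can be lost without a shift.

Each result is a ceiling for that code, as DNA reaches fewer sites than a small amine. Choose a common coverage target that the lowest-capacity code can attain, then run a probe dilution series on each code and check it with a labeled complementary strand. Extra probe will not restore blocked sites. If one code falls short, try remaking it with fewer dots and measure it again.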